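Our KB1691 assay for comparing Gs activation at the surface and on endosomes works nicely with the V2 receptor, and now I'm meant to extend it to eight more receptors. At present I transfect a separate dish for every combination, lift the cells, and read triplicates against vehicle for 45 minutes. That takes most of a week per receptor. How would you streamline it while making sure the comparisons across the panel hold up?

I'd switch to reverse transfection directly in white 96-well plates and run the whole panel together on each experimental day. That removes the separate dishes and lifting, and keeps day-to-day variation from masquerading as receptor differences.

1. Validate the format with V2 first. Try about 30,000 cells and 100 ng total DNA per poly-D-lysine-coated well, reading at 48 hours, and confirm that both compartments behave as before.
2. Make two sensor master mixes, one for the surface and one for endosomes. Split these among the receptors, holding sensor and total DNA constant.
3. Pilot three DNA amounts per receptor. Measure surface expression through a common tag and choose comparable levels, because overexpression can alter both coupling and trafficking. Confirm a saturating agonist concentration for each.
4. In that pilot, test each receptor, including V2, in both compartments with the Gq/11 inhibitor YM-254890 (1 µM, 30 minutes before and throughout) or matched DMSO. KB1691 recruitment can also reflect Gq/11 activation, inflating early surface peaks in particular. The share can vary with receptor and location, so normalizing to V2 won't remove it. If all the time courses match, omit the inhibitor. Otherwise, include it in every well of the panel and report the remaining response as Gs.
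5. Keep each receptor's two compartments on the same plate. Triplicate agonist and vehicle wells take 12 wells per receptor, so four receptors, V2 and a no-receptor control fit in 72 wells. Two plates cover the panel.
6. Add agonists by multichannel from a prepared plate. Keep the five-minute baseline, temperature and 45-minute read identical, sampling every minute or two, and add substrate to each plate just before its run.
7. Repeat on at least three independent days, rotating positions and plate groupings. Those days are your n, so drop to duplicate wells if your variability allows.
8. Script the analysis to correct for baseline and vehicle, then extract peak and area over fixed windows. Express each compartment relative to V2 on the same plate, because the two sensors have different dynamic ranges and their raw amplitudes aren't comparable.

Confirm the interesting endosomal responses with dominant-negative dynamin, and measure internalization before interpreting a negative, since that receptor may simply stay at the surface.

If adherent cells give too little signal, transfect in 12-well plates and lift them in parallel. Stable sensor lines are worth making only if the panel will keep growing.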